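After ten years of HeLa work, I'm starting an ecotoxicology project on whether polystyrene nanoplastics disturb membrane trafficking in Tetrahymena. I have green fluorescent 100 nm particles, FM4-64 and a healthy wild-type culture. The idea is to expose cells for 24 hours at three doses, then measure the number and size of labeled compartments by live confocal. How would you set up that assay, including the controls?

I'd follow exposure with a timed FM4-64 pulse and score small puncta separately from food vacuoles. Unlike HeLa, Tetrahymena will rapidly pack particles into phagosomes about 5 µm across, which alone isn't a trafficking defect.

1. Try 0, 1, 10 and 100 µg/mL at 30 °C, seeding around 1,000 cells/mL to avoid stationary phase. Dialyze away any azide or surfactant, and check for aggregation in your medium.
2. At 24 hours, record density and motility, then wash gently into 10 mM Tris, pH 7.5.
3. Label with 5 µM FM4-64 for five minutes, wash, and sample at 5 and 30 minutes.
4. Immobilize each sample in low-melting agarose with a spacer and image within ten minutes, since prolonged mounting, especially in polyethylene oxide, can produce apparent multivesicular phagosomes that collect FM4-64. Measure puncta in cells with few or none, but record the fraction affected at each dose at matched times after mounting, as an increase could be real toxicity.
5. Measure about 30 cells per condition blind, normalize counts to cell size, and use three independent cultures as replicates.

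Include unstained cells, each label alone, particle-free filtrate, and cold labeling to estimate surface binding. Also mix particles with dye without cells, because adsorbed dye could mimic colocalization.

An equal mass of 1 µm beads controls for simply filling up with indigestible material. If packed vacuoles obscure the puncta, add a one to two hour particle-free chase before labeling, accepting that some recovery may occur.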